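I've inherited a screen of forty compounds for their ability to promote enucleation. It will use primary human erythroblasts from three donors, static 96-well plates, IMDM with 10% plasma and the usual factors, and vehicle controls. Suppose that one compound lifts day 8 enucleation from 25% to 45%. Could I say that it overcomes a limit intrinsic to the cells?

That claim assumes that my controls show the cells at their unaided best. When the common background suppresses performance, a treatment can look impressive just by offsetting it.

My background is IMDM, so the effect could be real and my explanation wrong. This base limits differentiation even with 10% plasma, for reasons unknown. Simply using human plasma-like medium (HPLM) should give more cells and over 50% enucleation instead of 20–30%, though that rests on one laboratory's work. My hit wouldn't even match it.

I'll retest compound and vehicle in both bases, for all three donors, at matched density and feeding. Everything gets 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin, enough for HPLM. If the gain appears only in IMDM, I'll report it as medium-dependent. If it persists in HPLM, I'll pursue the larger claim.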